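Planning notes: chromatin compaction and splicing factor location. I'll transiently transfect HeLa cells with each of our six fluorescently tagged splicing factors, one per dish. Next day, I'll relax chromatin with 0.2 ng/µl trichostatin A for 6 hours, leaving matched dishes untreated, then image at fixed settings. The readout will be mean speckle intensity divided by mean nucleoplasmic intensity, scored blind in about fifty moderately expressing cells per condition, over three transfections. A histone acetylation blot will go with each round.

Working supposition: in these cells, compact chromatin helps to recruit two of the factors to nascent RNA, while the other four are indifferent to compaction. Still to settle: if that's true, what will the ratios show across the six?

The two compaction-dependent factors should show higher ratios after trichostatin A, because molecules no longer recruited to nascent RNA collect in speckles. The other four should stay near their untreated values.

Could the drug raise ratios by suppressing transcription instead? That would take a substantial global fall, whereas six hours at roughly 0.7 µM should mainly shift subsets of genes up or down. A general shutdown would also round up the speckles and draw in factors broadly, so the four indifferent factors already provide a check. It is an unlikely source of a selective shift.

With acetylation confirmed on the blot, I expect two ratios up and four essentially unchanged.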